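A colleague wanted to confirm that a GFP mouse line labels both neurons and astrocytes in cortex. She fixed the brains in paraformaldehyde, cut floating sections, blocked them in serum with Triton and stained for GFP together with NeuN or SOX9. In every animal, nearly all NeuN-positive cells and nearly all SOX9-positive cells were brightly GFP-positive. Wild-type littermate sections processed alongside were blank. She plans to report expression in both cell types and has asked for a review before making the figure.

Her conclusion is sound, and her staining can stay as it is.

The concern with this kind of preparation arises when astrocytes look faint or negative. After aldehyde fixation, anti-GFP can label neurons well while missing astrocytes that also contain the reporter, probably because masked epitopes push dimmer cells below detection. That pattern calls for treating sections with 0.1 M Tris (pH 8.0) and 50 mM glycine for 15 minutes at 80°C before blocking, with adjacent unheated sections for comparison.

Here, nearly every SOX9-positive cell is already bright. The astrocytes were identified independently of GFP, so there is no sizable unstained population for heating to recover. Extra treatment would use tissue without changing her answer. She should finish in the usual way.

1. She should collect confocal stacks from matched cortical regions in each animal, choosing fields without looking at GFP. Reporter and wild-type sections need identical acquisition settings.
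2. She should set the GFP threshold from the wild-type tissue, which captures autofluorescence and nonspecific antibody binding.
3. She should mark cells in the NeuN or SOX9 channel and then score GFP within them in single optical planes. This prevents a bright overlying process from being mistaken for a positive cell. SOX9 is a good choice because GFAP misses many cortical astrocytes.
4. For each marker, she should divide the number of cells positive for both GFP and that marker by all marker-positive cells. She should calculate this per animal and show the spread between animals.
5. Her figure should include separate channels, a merged image and the wild-type control at the same display settings, with fixation and antibodies described in the methods.

She can then report broad expression in cortical neurons and astrocytes, as planned.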